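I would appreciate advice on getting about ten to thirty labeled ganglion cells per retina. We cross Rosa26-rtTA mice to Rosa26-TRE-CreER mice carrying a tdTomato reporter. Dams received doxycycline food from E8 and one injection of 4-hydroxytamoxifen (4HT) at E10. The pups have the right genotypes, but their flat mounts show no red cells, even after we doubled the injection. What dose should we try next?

Change the doxycycline date before trying another dose. By E8, an unused Tet promoter has probably been silenced in most cells. They then make little CreER, and your series may stay blank however much 4HT you give.

Check plugs daily and start doxycycline at E3, within the E2–E4 window. Use food at 1.75 mg/g or water at 1 mg/mL, continuing through E11. These are starting conditions that you will need to check with your reporter. Keep the single intraperitoneal injection at E10, return to your lower dose, and titrate with the doxycycline schedule unchanged.

Run some litters on doxycycline alone. If they show labeling, lower the concentration or begin at E4. As a positive control, give other dams doxycycline from conception plus 4HT, although that schedule is less suitable for precise timing.

Classify retinas as blank, sparse (1–50 cells) or denser, and keep the regimen with the most traceable cells. Roughly a third may still be empty, so judge several litters. Divide the number of retinas you need by the usable fraction to plan your collection.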